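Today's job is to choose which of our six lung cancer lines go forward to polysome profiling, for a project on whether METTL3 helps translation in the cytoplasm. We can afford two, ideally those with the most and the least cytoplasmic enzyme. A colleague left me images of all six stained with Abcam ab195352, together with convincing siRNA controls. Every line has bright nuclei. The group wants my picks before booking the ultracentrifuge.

Most people would rank the existing images by cytoplasmic intensity and take the extremes. Here I would mostly be ranking background. In immunofluorescence, ab195352 sees nuclear METTL3 but little of the cytoplasmic pool, so my supposed low line could have plenty. The siRNA controls establish only that the visible signal is METTL3.

The booking should wait until I have done the following:

1. I will restain with Proteintech 15073-1-AP, at the dilution that best distinguishes control from knockdown in each compartment.
2. I will fractionate all six lines and blot METTL3 alongside purity markers. Our Abcam stock will do, since it recognizes both pools once denatured.
3. If possible, I will put tagged METTL3 into depleted cells and check that tag and antibody agree outside the nucleus.
4. I will rank background-subtracted cytoplasmic means, recording nuclear means alongside, and choose extremes that the blots support.

Only one laboratory's evidence underlies this antibody difference, so the checks in our own lines matter. If the new vial is delayed, I will choose from the fractions alone.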